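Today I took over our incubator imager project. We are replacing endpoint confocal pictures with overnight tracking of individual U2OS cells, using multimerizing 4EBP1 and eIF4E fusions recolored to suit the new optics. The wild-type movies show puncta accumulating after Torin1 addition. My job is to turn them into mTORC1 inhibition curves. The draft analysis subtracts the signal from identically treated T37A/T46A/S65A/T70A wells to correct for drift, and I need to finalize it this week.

That subtraction assumes the 4A wells ignore mTORC1. With multivalent partners, though, 4A can keep gaining puncta after inhibition, probably because other sites are regulated too. New colors and optics would not remove that dependence. I could be subtracting real signal and flattening my curves.

I need a reference that is already fully on. I will order 4EBP1 with alanine at every serine and threonine position. My fallback is an alanine-substituted RAIP docking motif, although less is known about it. I also want Y54A/L59A to flag binding-independent clumps, plus a version mutated only at the serines and threonines outside the four major sites, which should track wild type.

Reports from other groups are inconsistent, and our fusions are new, so I will film all of these beside 4A and wild type for about 12 hours in vehicle or 50 nM Torin1. I will compare equally bright cells and use a reference only if it stays equally high in both conditions.

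Meanwhile, the subtraction comes out. Before calling any curve mTORC1 inhibition, I will confirm it by blotting endogenous phospho-S6K and phospho-4EBP1.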